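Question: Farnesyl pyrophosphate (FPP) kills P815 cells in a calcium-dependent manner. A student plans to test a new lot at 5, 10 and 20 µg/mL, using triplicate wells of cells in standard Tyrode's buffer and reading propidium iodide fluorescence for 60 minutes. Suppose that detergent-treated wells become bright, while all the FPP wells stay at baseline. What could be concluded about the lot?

Model answer: A failed dye or detector is the obvious suspect, but the bright detergent wells exclude both.

What remains is that the test substance enters a medium with which it can form an insoluble salt. A negative result under such conditions is ambiguous, because an inactive substance and one that never arrives give the same reading.

Standard Tyrode's contains calcium, which can precipitate FPP and probably reduces its delivery. Even good FPP needs about 30–60 µg/mL to cause detectable death in this buffer. All three doses fall short, so flat traces cannot show that the lot is faulty, and the student might discard sound material.

The lot should be retested with calcium withheld until the cells have been exposed to the lipid. Wash twice in calcium-free PBS, suspend in 0.9% NaCl with the dye, and add FPP at 6, 9, 12, 18 and 30 µg/mL. Include FPP-only and calcium-only controls, and a trusted lot if available. Wait 10 minutes, then start the reaction with 2 mM CaCl₂. Given in this way, active FPP should produce a signal within the hour from about 9–12 µg/mL.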